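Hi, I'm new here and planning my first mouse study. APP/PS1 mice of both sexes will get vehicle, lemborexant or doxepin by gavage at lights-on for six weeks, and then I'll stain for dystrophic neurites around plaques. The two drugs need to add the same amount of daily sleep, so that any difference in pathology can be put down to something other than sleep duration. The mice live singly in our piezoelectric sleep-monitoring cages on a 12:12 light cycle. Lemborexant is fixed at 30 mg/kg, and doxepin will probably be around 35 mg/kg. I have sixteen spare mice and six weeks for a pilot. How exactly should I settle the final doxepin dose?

Both drugs go in at lights-on, when our mice already sleep heavily, so the room for extra sleep is small. Doxepin's effect could spill into the dark phase, and either gain could be repaid later. We therefore need full 24-hour totals against vehicle gavage. Handling and single housing are shared by all groups, so neither should spoil the match.

Next, the mouse's state becomes a pressure signal, which the software calls sleep when it shows stillness and regular breathing. That works well in untreated animals, but a mouse given this much sedating antihistamine might lie awake and be counted as asleep. Meanwhile, lemborexant tends to increase REM, whose irregular breathing can be scored as wake, and doxepin at this dose may suppress it. Both errors would flatter doxepin. With a gain of perhaps an hour, twenty misclassified minutes matter, and more piezo recording would never expose them. We need EEG and EMG to set the dose.

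That dose then has to hold through weeks of treatment, and antihistamine sedation can fade. We have time for two weeks of surgery and recovery, two of dose finding and two of daily dosing. Headmounts could disturb sleep, but comparing each mouse with its own vehicle days largely cancels that. Sixteen mice should give an approximate pooled match, though not separate doses by sex.

Implant all sixteen for EEG/EMG, since piezo scoring risks a false match. After recovery, cross over vehicle, lemborexant and doxepin at 20, 35 and 50 mg/kg, three days apart. Interpolate the dose matching lemborexant's added 24-hour sleep. Give that dose or lemborexant daily for two weeks, eight mice each, balanced by sex, and adjust along your curve using the final three days' EEG. I'm fairly confident of an approximate match, less so by week six.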